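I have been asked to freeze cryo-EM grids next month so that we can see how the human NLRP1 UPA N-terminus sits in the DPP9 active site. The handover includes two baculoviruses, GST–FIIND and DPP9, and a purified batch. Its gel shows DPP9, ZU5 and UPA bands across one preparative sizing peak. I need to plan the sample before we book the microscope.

Which molecule would give me that density? It has to be an extra, free UPA, bound beside a complete FIIND. The UPA band on this gel proves little, because SDS separates subdomains that otherwise stay locked together after cleavage. With only two viruses, I probably have the weak binary complex, which copurifies convincingly and then falls apart on dilution. I could spend the whole session imaging empty DPP9.

I will remake the sample with a third virus, carrying SUMO fused directly to UPA at residue 1213. The insect cells will remove SUMO and uncover the very terminus we want to see. After GST capture, tag removal and sizing, I will discard void and oligomer fractions.

Booking depends on SEC–MALS at 0.5–1 mg/ml. I want a double peak whose front, fitted alone, gives 250–265 kDa. A value of 190–200 kDa means only DPP9 dimer. Since other groups have had mixed outcomes, I will run the inherited batch alongside. Even a good mass suggests just one loaded protomer, and occupancy could change on grids.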